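It is easy to dismiss a protein site as nonspecific when a light-activated drug analogue keeps labelling it despite an excess of the drug itself. For weakly binding, hydrophobic drugs, the site may be real, with the analogue possibly just holding on more tightly.

It is equally easy to take a spacecraft's count of phosphate-rich ice grains at face value. One recording mode misses the sodium signal used to classify grains as salty, and phosphate-rich grains, lacking the backup peaks of other salts, probably slip out of the count. In each case, failing a criterion gets mistaken for not existing.

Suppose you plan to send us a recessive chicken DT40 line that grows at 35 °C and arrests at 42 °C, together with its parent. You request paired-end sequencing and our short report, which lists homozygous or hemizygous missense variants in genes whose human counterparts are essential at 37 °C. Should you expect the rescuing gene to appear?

That report also admits only candidates with the conventional credentials. Its missense requirement, like the competition test, excludes real cases of another type. Its essentiality scores, like the clipped spectra, omit the range where the evidence may lie. Expect it to suit a heat-labile essential protein, but to miss a gene needed only at 42 °C while still offering plausible names.

In mouse cells, complete loss of a gene dispensable at 37 °C can cause temperature sensitivity. We can only suspect this in your chicken line, so request the full report, including nonsense, frameshift and canonical splice variants, with no essentiality cutoff. Stain DNA, tubulin and actin at both temperatures, and choose cDNAs of both classes by the process that fails. To test for a heat-dependent requirement, knock out the rescuing gene in the parent at 35 °C and look for arrest at 42 °C that re-expression corrects.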